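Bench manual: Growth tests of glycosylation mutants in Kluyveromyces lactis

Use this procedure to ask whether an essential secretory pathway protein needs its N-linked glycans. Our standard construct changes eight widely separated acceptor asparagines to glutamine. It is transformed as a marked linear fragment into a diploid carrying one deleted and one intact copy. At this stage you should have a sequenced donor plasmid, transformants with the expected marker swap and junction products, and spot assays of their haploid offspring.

1. Set the spot assays aside until you have sequenced the complete gene from the haploids themselves, sampling several independent transformants. Recombination or repair involving the intact chromosome can put asparagines back despite a correct swap. The donor sequence describes only what you added.
2. Score all eight codons in each isolate, because losses can be partial and their rate is not established. Investigate double peaks as a possible extra wild-type copy.
3. Confirm that tetrads give four living spores, two of them marked. When marked spores fail, read the integrated allele in the diploid. A lethal design leaves only reverted or rescued survivors.
4. When the same sites repeatedly return, use a K. lactis centromeric vector carrying the full allele and its own promoter, so that no integration is required. Isolate plasmid-bearing deletion haploids and verify their sequence. Spot them beside a wild-type version on that vector to allow for copy number effects.
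5. Interpret healthy growth only for confirmed substitutions and tested conditions, because a restored site may still carry its glycan.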